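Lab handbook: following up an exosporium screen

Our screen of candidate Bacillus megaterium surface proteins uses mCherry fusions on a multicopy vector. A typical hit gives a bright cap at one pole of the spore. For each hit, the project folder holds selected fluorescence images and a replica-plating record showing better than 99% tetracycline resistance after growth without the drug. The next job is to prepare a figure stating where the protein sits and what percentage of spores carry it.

The screen supports a provisional location, but the percentage needs a new strain and a direct count. Do not copy it from the plating record.

1. **Integrate one copy of the fusion at a neutral locus, such as the amylase gene.** This step matters most. A plasmid can be retained almost perfectly and still leave many spores unlabeled, for reasons that are not settled. With a chromosomal copy, expect weaker fluorescence on roughly 90% or more of the spores.

2. **Preserve the gene's promoter and ribosome binding site.** Borrowing them from a related gene can give your protein that relative's distribution.

3. **Pick about 300 spores in brightfield before viewing the red channel.** Choosing by fluorescence hides the dark ones. Score each against untagged spores photographed identically.

4. **Report p = fluorescent spores / n and its standard error, sqrt(p(1 − p)/n).** Here n is everything you picked. Repeat on independent preparations, since the formula covers only counting error. Give the share of labeled spores with caps as a separate number.

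5. **Count the screening strain too, and plate that same batch.** Dark spores in excess of sensitive colonies cannot be put down to marker loss. Resistance does not test whether the fusion was made, matured, assembled and kept.

6. **Compare the caps in both strains.** Multicopy expression usually preserves the pattern but can widen it.

7. **Examine sporulating cells and an unfused mCherry control.** The cells reveal when signal fails or disappears, and the control reveals nonspecific sticking. If the signal stays cytoplasmic, tag the other end.

8. **Complement the deletion mutant, using the untagged gene as a control.** Correct placement alongside the native protein does not prove function.

These expectations derive from exosporium work in only one species, with no firm figure for plasmid-associated dark spores. Your counts decide what goes in the legend.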